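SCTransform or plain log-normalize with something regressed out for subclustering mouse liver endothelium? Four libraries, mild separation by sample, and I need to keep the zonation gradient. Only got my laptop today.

I'd use plain log-normalization, with nothing regressed out at first. It is light on a laptop, and zonation is strong enough that SCTransform rarely changes the picture. UMI counts and mitochondrial fraction can vary with biology, so regressing them risks weakening your gradient.

Subset the endothelium, remove hepatocyte and Kupffer cell doublets, and reselect about 2,000 variable genes. Leave out Gm42418, Malat1, Cmss1 and Cdk8, which can vary by library for technical reasons. Scale only the variable genes to save memory, rerun PCA, and start with 15 to 20 PCs and a resolution of 0.3 to 0.5. Check that each library runs from portal Dll4, Efnb2 and Ltbp4 to central Wnt2, Kit and Rspo3.

If each does and the clusters contain all four libraries, leave the mild separation alone. If clusters split by sample, look for ambient transcripts such as Alb, stress genes such as Fos, sex genes, or a few unrelated genes that shift the same way in that library's other cell types, and drop those from the variable list. Should the split persist, run Harmony on library and recheck the markers, bearing in mind that it can also remove condition effects. SCTransform v2 with glmGamPoi is worth trying if a leading PC follows depth without following zonation.

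For the gradient itself, set aside large vessel and lymphatic cells and give the sinusoidal cells a continuous score, central minus portal. Cluster boundaries along it will be fairly arbitrary.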